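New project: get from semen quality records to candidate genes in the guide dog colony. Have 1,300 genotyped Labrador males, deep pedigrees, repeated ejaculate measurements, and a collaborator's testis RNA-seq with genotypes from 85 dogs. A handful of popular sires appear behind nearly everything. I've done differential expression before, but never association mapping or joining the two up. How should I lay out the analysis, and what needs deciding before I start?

I'd run a mixed-model GWAS, map testis eQTLs and splicing QTLs separately, and join them by colocalization. First choose two or three primary traits, such as total sperm count, motility and normal morphology, and put both datasets on one assembly. Ask about the RNA-seq dogs' breeds and ages, since immature testes can dominate expression differences.

Fit a repeatability animal model with age, abstinence interval, collector and year-season, plus genetic and permanent environment effects. Transform skewed traits and keep dogs rejected for poor semen. Average each dog's records after adjusting for fixed effects, weighting for record number if it varies widely. Avoid raw breeding values, which recycle relatives' information.

Filter at about 95% call rate and 1 to 2% minor allele frequency, check parentage, and impute against a panel such as Dog10K. Run GEMMA or GCTA with a genomic relationship matrix, which handles the popular sires, and check that peaks survive dropping each big family. Those sires can also spread recessive alleles that additive tests miss, so also scan with genotypes coded 0/0/1 and 1/0/0 wherever the tested homozygotes exceed about 0.5%. Keep each variant's better recessive coding, reversing the effect's sign for 1/0/0. Choosing inflates significance, so check for inflation away from the peaks.

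For eQTLs, confirm RNA and DNA identities, then test within 1 Mb of each gene in tensorQTL, using genotype PCs and about ten expression factors. Repeat with LeafCutter splicing ratios. Run coloc on all shared variants at each peak, taking H4 above 0.8 as good support. Where a peak is stronger recessively, give those statistics to coloc.abf, and to S-PrediXcan if you add it. This is approximate, but an allele can alter a transcript additively yet harm only homozygotes. Plot both by genotype to check.

With 85 dogs you'll detect only strong eQTLs, so also annotate coding variants. If a defect is rare and clusters in litters, homozygosity mapping is the better route.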